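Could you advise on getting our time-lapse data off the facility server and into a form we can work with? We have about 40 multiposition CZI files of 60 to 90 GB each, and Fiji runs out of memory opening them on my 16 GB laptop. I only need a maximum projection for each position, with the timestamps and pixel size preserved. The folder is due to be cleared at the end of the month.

Copy the raw files first, then make the projections on a facility workstation. You have roughly 2.4 to 3.6 TB, so ask for institutional storage or buy a 6 TB drive, ideally with a second for backup. Avoid FAT32 formatting, use rsync or robocopy over a wired connection, and verify checksums. Allow a day or two.

In Fiji, open a file through the Bio-Formats Importer with "Use virtual stack" ticked, and select one series, which normally corresponds to one position. Run Z Project with Max Intensity and all time frames, then save as TIFF. Record this with the macro recorder and loop over files and series, closing images as you go.

Your laptop can also manage this overnight with Fiji's memory set to about 11 GB, since planes load as needed. If a projected movie is itself too big, process it in blocks of time points. ZEN's batch projection is a good alternative if the facility has a licence.

Pixel size should carry over, but individual timestamps may not. Have the macro write each position's times to a CSV using Ext.getPlaneTimingDeltaT from the Bio-Formats macro extensions, and save the OME-XML metadata too. Before running all 40, check one result against ZEN for pixel size, frame count and timing, particularly as the actual interval can exceed the one you requested.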